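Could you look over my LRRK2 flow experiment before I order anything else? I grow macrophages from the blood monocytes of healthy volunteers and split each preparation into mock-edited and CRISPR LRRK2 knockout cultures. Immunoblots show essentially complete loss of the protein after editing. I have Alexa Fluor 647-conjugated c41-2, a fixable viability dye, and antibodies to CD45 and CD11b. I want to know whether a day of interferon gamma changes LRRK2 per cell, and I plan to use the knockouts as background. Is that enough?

Yes, go ahead with that comparison. The design can fail in wild-type mouse cells, because cultured mouse macrophages hold only about a fifth as much LRRK2 as human ones, and their staining may be indistinguishable from knockout background. Mouse work therefore calls for Lrrk2 BAC transgenics to raise the signal. Your cells come from human volunteers, so that shortage does not apply and you can measure the endogenous protein.

1. Set up four conditions for each donor: mock-edited and knockout cells, each with and without interferon gamma. Treated knockouts matter because activation can change autofluorescence and nonspecific binding.

2. Detach all cultures in the same way. Apply the viability dye, block Fc receptors, and stain CD45 and CD11b. Then fix and permeabilize.

3. Titrate c41-2 on spare cells first. Choose the concentration that best separates mock-edited from knockout cells, which may not be the one giving the brightest staining.

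4. Stain equal cell numbers from all four conditions at that concentration. Acquire them in one session with the same settings and single-stain compensation controls.

5. Gate on single, live, CD45-positive, CD11b-positive cells and record the median Alexa Fluor 647 fluorescence.

6. For each donor and treatment, calculate specific signal as the mock-edited median minus the matching knockout median.

7. Compare specific signal with and without interferon gamma in a paired analysis, treating each donor as one replicate.

If the pilot shows no separation, check the fixation, permeabilization and condition of the conjugate before using more donor material. Your existing cultures provide both the measurement group and the negative control, so you have no need to order an overexpression system.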